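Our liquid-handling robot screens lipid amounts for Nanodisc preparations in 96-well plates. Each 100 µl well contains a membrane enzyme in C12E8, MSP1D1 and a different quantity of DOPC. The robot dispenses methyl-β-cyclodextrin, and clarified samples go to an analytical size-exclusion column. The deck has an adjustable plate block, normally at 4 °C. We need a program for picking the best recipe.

1. Override the block's default and bring the wells to 30 °C for 5 minutes before dispensing. At 4 °C, even a good recipe can look poor. DOPC is fluid there, but its exchange seems too slow for cyclodextrin's fast detergent capture, leaving fewer well-formed discs.
2. Check the liquid temperature in a spare well, since a plate can lag behind its block.
3. Compute an equimolar cyclodextrin dose for each well, because the lipid stock contributes detergent. Each 0.1% of C12E8 is 1.86 mM.
4. Dispense each dose whole and mix straight away. Stepwise addition is untested.
5. Program 10 minutes at 30 °C, followed by cooling. Do not substitute a long hold on a cooler deck, as the additional time cannot be relied on to improve the discs.
6. Clarify and run samples cold, then rank them by peak height and width at 280 nm, which avoids the variability of scaffold fluorescence.
7. Assay the winner's activity, because a sharp peak does not prove that the enzyme tolerated warming.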